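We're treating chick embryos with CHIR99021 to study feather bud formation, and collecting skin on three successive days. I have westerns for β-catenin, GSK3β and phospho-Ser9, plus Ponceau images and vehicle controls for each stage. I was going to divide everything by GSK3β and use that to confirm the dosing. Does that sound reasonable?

Please normalize to Ponceau instead. CHIR99021 can deplete GSK3β itself, as happens in SH-SY5Y cells after 24 hours at 10 µM, and bird embryo tissue can respond similarly. Dividing by it could create an apparent phospho-Ser9 gain. Calculate band/Ponceau for each protein, and divide by the same quantity in stage-matched controls. Confirm dosing by a β-catenin rise beyond control variation with even loading, leaving phospho-Ser9 out of the decision. Require neither equal nor reduced GSK3β. It may rebound in embryos, and the timing is uncertain, so pilot each collection day.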